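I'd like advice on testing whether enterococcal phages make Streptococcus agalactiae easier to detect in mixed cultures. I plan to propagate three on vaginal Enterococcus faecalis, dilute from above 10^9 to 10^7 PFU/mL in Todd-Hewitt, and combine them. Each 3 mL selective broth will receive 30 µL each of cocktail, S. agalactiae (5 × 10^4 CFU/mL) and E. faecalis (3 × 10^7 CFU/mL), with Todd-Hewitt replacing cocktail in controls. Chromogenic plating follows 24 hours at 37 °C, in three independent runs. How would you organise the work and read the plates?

I'll start with what each tube holds: roughly 500 CFU/mL of S. agalactiae, 3 × 10^5 CFU/mL of E. faecalis and 10^5 PFU/mL of phage. That is a 600-fold enterococcal excess and about one phage per three enterococci, so suppression depends on phage multiplication. Resistant enterococci may regrow by 24 hours, but even a delay could let the streptococci establish.

Could bacteriocins from the propagation hosts inhibit S. agalactiae? The Todd-Hewitt control wouldn't contain them. However, the lysates are diluted at least a hundredfold, then another hundredfold in the tube. An inhibitor would have to work at one ten-thousandth of its crude concentration, which I think unlikely. I would simply clarify and filter the lysates to remove live hosts.

The plates report enzyme activity through colony colour, so I wonder what could imitate or hide that. Dense enterococcal growth can bury streptococcal colonies, although relieving that masking is part of the benefit being tested. Occasional enterococci can also give a misleading colour, which pure-culture reference plates and group B latex agglutination would resolve. If the phages did nothing, both arms would show similarly heavy enterococcal growth with few or no confirmed streptococci.

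I would go ahead as planned. For each run, I'd titre the phages, check both inocula by plating, and set up paired cocktail and control tubes alongside each species alone and a cocktail-only sterility tube. At 24 hours, I'd streak a fixed volume for a detected or undetected score, and spread tenfold dilutions for counting. After the manufacturer's specified incubation, I'd count each colour separately and confirm representative colonies. Provided the test strain is phage-susceptible, I expect mainly enterococci in controls, and fewer enterococci with more readily visible S. agalactiae after treatment, which would demonstrate improved detection for this strain pair.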